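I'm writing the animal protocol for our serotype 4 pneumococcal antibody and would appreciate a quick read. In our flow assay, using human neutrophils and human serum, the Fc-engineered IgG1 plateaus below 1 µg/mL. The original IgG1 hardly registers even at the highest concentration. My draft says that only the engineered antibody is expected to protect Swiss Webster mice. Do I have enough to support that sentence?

Not yet, because the original could work with mouse complement and protect your animals despite its poor showing in human serum. Titrate both antibodies again in 2.5% Swiss Webster serum. That low concentration works with human neutrophils. Give each antibody a matching control using mouse serum inactivated for 30 minutes at 56°C, and compare raw uptake curves. If the original catches up partway, write in a smaller expected benefit. Evidence for this pattern is still narrow, so test the original in mice at the engineered antibody's dose and about triple it.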